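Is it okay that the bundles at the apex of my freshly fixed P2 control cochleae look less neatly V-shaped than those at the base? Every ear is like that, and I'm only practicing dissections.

Yes, that's what a normal P2 mouse cochlea looks like. Hair cells mature from base to apex, so basal outer hair cells already have crisp V-shaped bundles while apical ones are a couple of days behind. Their stereocilia are less clearly ranked and are surrounded by extra microvilli, which makes the bundles look rounded or tufted. They sharpen over the following week, although apical bundles keep a somewhat different shape even in adults. Seeing the same gradient in every ear is just what you'd expect.

Since you're practicing, these are better ways to judge your dissections:

1. Look for continuous rows, one of inner hair cells and three of outer hair cells. Occasional extra cells and less orderly rows at the apical tip are normal, and inner hair cell bundles are naturally flatter than a V.

2. Check whether changes are gradual or abrupt. Immaturity shades smoothly along the spiral, whereas forceps damage leaves a local patch of scraped bundles, missing cells or torn tissue. Holding only the modiolar side or tissue you'll discard helps prevent that.

3. See whether you've recovered the whole length. The basal hook is the easiest part to lose, so free it carefully before lifting the spiral away.

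4. Check that the tissue lies flat with the bundles facing the coverslip. Cutting it into two or three pieces stops the turns overlapping, and a thin spacer keeps the bundles from being squashed.

The apex tends to curl, and a tilted bundle can look untidy in a single focal plane, so focus through it or take a short z-stack. Save a good image from the base, middle and apex as a reference, and when you start experiments, compare the same position at the same age so that immaturity isn't mistaken for damage. For now, carry on as you are.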